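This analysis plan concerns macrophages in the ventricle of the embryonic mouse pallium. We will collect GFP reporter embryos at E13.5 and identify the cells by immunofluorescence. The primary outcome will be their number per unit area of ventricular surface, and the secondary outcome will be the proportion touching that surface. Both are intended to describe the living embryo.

In living E13.5 pallium, nearly every intraventricular macrophage lies on the ventricular surface, whereas slide-mounted cryosections show markedly fewer there and leave some in the lumen or on the glass. Cryosections would therefore bias both outcomes. Free-floating staining of bare, unfrozen tissue leaves some regions almost empty, probably because handling detaches exposed cells.

**Preparation.** Whole embryos will be fixed in 4% paraformaldehyde overnight at 4°C. Hemispheres will be embedded in 1% agarose and cut at 500 µm on a vibratome. Each slice, still in agarose, will be laid on a coverslip with 1 mm corner pillars and gently covered with more 1% agarose and a second coverslip. Both coverslips will come off once the gel sets. These steps jointly keep density and position close to life, and we will perform all of them because their separate contributions are unknown.

**Staining.** Slices will be incubated in their gel with anti-CD206 (1:300), anti-GFP (1:1000) and anti-ZO-1 (1:500) overnight at 4°C, followed by secondary antibodies at 1:1000. We will inspect confocal stacks for even labelling across the depths to be counted.

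**Quality control.** In a few slices, we will count surface macrophages by native fluorescence after the second gel sets, then recount the same fields after staining. Uniform loss before the first count would escape this test, so we will also compare with two-photon imaging of living embryos if it is available. That imaging will use an uninjected hemisphere, as macrophages occasionally clump in an injected ventricle.

**Analysis.** For each embryo, we will divide surface macrophages by the ZO-1-defined area for density, and by all intraventricular macrophages for the surface proportion.

**Acceptance.** Patchy initial coverage or falling counts will send us back to review dissection, fixation, cutting and the gel. Batches with even coverage and stable counts will enter the analysis.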